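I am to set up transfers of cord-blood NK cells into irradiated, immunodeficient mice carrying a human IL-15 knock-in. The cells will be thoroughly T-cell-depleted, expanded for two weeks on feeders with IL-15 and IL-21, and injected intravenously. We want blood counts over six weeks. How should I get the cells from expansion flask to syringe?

Graft-versus-host disease is the obvious fear, but the depletion deals with that. What catches my attention is the handover from prolonged stimulation straight into a test. Living material keeps its physiological state for a while, however clean its new surroundings. Rat visceral fat collected after fasting fails to show its normal response to angiotensin II even in standard culture, probably because a signalling protein is still scarce.

For my cells, the relevant past is two weeks of cytokines. A wash would leave them activated, and I might mistake sick recipients for an unsuitable strain. In irradiated IL-15 transgenic mice, expanded NK cells can cause sometimes severe weight loss within two days, probably for this reason. For cord cells in a knock-in, that is only a suspicion.

Two to four days without cytokines can prevent the problem in the transgenics, apparently without reducing engraftment. I'll therefore wash and reseed at one million per mL in RPMI with 10% serum for 48 hours. A small pilot against unrested cells, with daily weights, humane endpoints, plasma IFN-γ and three-week counts, should show whether resting helps here.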